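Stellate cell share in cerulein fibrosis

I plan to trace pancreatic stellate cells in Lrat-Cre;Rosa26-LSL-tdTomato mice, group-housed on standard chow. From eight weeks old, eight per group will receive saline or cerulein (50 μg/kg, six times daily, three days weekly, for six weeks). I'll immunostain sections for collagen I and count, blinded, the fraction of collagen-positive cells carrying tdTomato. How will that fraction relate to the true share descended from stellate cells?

The Rosa26 reporter is a permanent switch. Once a cell makes enough Cre to remove the stop cassette, it and all its descendants are red. A stellate cell that never reaches that threshold leaves unlabelled descendants, which look just like cells of another origin. Your fraction therefore depends on how completely the starting population is labelled.

Lrat encodes the enzyme that esterifies retinol for storage, and its expression responds to vitamin A status. The driver works well in the liver, where stellate cells hold most of the body's vitamin A. Pancreatic stellate cells store far less, which raises the question of whether they make enough Cre on standard chow. Even weak expression can produce recombination over eight weeks, but you cannot count on it reaching most cells. Cerulein is unlikely to fill the gap, because stellate cells tend to shut down retinoid storage as they activate.

The error could be large. As a rough illustration, if stellate cells produced 70% of the collagen-positive cells but only 20% were labelled beforehand, you would count about 14% and mistake the main source for a minor one. Blinding and eight mice per group cannot correct this, and the saline group has the same labelling deficit.

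Your fraction will probably underestimate the true share, perhaps severely, although the size of the shortfall has to be measured. Before the main experiment, check uninjured eight-week-old mice for the proportion of stellate cells carrying tdTomato, identifying them independently by periacinar position and markers such as desmin and cytoglobin. If labelling is sparse, pilot a few weeks of vitamin A supplementation to induce Lrat, and confirm that labelling rises and remains confined to stellate cells. Then give both groups the same pretreatment, ending before cerulein begins, and report baseline labelling efficiency alongside the final fraction.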